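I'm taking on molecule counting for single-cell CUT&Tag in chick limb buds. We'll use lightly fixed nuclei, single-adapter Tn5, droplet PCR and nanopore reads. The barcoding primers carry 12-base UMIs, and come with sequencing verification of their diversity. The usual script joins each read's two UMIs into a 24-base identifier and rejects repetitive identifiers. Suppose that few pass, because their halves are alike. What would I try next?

The obvious suspect would be poorly randomised primers, but the diversity verification answers that.

More relevant is that we'd be counting two tags as separate pieces of information on a strand whose ends can base-pair. Wherever a strand can double back like this, an unfinished end may be filled in from the finished one, so that the second tag merely repeats the first.

That is probably what a lone adapter allows: it pairs with its complement, and the 3′ end copies the 5′ barcode and UMI. My 24 bases would mostly be 12 bases written twice. The script would throw out good fragments, and remaking the library would be unlikely to help.

Matching UMIs are the normal majority for this design, at around 80% of dual-barcode reads on one platform with mammalian cells. For chick that's a prediction, so my next move would be to test it. With both tags in the same orientation, near matches should be far commoner within reads than among UMIs shuffled within a cell, and their inserts should align only once.

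If so, I'll stop joining UMIs and restore the rejected reads. I'll count molecules by cell barcode and insertion coordinates, since repeated priming could give one fragment several UMIs. Where a read's UMIs fall within an edit distance that few shuffled pairs reach, I'll treat them as two readings of one tag and correct each against the other.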